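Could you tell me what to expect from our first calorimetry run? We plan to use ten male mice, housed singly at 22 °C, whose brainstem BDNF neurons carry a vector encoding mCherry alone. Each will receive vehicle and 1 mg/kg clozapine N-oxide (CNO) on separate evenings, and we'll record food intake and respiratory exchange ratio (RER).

You're using a sizeable dose of an activating drug, with readouts that follow the state of the whole animal. Driving a circuit hard can slow the entire body, which then passes for a specific effect. When these neurons express the receptor hM3Dq, your dose can leave mice cool, eating little and relying on fat, probably through excessive activation.

That response needs a receptor through which CNO can excite the cells, however, and your vector supplies only a fluorescent marker. Expect intake and RER to stay close to their vehicle values, with the normal night-time rise in both. Any reproducible difference would reflect the drug's actions independent of hM3Dq, which is what such a group measures. Go ahead at 1 mg/kg.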